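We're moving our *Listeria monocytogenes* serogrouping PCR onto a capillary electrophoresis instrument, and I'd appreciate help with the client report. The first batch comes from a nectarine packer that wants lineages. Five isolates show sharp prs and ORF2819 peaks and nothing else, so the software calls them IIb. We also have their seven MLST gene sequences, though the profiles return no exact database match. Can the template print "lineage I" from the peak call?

Have the template take lineage from the sequence analysis. Certain lineage III strains carry ORF2819 and produce those same peaks, so better fragment sizing cannot distinguish them. That lineage can be frequent in fruit packinghouses, which makes your unmatched profiles worth checking.

1. Set the default for these five to "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
2. Search for near matches. Sharing six of seven alleles with a member of an established clonal complex normally settles the lineage.
3. For profiles two or more loci from every known type, concatenate the genes and align them with references from each of the four lineages. Build a neighbor-joining tree and use the group each isolate clearly joins.
4. Order a genome sequence when support is weak or the genes disagree.
5. Let the tree overrule the peak call for lineage. Print the PCR pattern on its own line, without a serotype.

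Most IIb isolates are lineage I, and the frequency of exceptions is poorly known, so log any conflicts as batches accumulate.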